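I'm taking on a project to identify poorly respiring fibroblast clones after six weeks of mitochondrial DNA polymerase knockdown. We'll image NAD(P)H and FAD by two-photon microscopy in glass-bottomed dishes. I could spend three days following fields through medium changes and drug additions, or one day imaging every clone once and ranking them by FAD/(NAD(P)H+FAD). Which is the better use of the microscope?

The quick ranking treats six weeks of deficiency as though it were a few minutes of blockade. Over many divisions, cells probably adjust both the production and the use of the molecules I'm imaging, so their levels may no longer follow the rate I care about.

I would be picking the lowest ratios as the worst respirers. Yet activated mouse B cells with impaired mitochondrial DNA replication can have near-resting NAD(P)H and an elevated ratio. If fibroblasts behave similarly, I'd discard the very clones I want. They could shift either way, and findings differ between labs, so this is a suspicion to test.

I'll take the three days. Quiescent and growing cultures of controls and knockdowns will be my nearest equivalent of resting and activated cells. After 45–60 minutes with or without glucose, I'll image both channels, add oligomycin, and follow the same fields to a plateau. The B cell dose of about 10 µM will need titrating. I'll shortlist clones whose NAD(P)H barely rises when that of controls does, whatever their starting ratio, and measure their oxygen consumption.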